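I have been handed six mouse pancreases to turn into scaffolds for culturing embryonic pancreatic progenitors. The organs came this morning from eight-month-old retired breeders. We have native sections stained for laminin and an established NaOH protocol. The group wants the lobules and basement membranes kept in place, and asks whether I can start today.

Most people would reach for the established NaOH protocol, and I see no reason to differ. I would hesitate with embryonic or newborn donors, whose matrix can collapse when emptied and needs 5 minutes of crosslinking in 5 mM EDC beforehand. That need is already fading two weeks after birth, and these donors were eight months old. Only the cells being added later are embryonic. I will start today without crosslinking, then make our usual checks for cell removal, open lobules and continuous laminin against the native sections.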